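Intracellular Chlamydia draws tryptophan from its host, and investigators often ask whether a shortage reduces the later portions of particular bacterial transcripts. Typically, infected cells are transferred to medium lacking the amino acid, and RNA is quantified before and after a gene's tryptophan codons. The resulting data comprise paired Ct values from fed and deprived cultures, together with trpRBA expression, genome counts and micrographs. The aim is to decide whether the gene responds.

All three supporting measurements report stress, and none reports downstream RNA loss. That loss, called polarity, appears as a fall in 2^(Ct5′ − Ct3′), because each extra cycle represents half as much template when primers are near 100% efficient.

A fall requires both a susceptible gene and sufficiently severe starvation. An unchanged ratio therefore speaks about the gene only once severity is established. The usual markers cannot establish it, since medium withdrawal can cause persistence and about 100-fold trpRBA induction while susceptible ytgCR remains unpolarized. Derepression probably needs less depletion than ribosome stalling does.

Two requirements follow. First, starve harder, using 120 µM indolmycin in tryptophan-free medium, with titrated interferon-gamma as confirmation. Second, demonstrate polarity in the same RNA, for example through a fall in ytgD:ytgA relative to replete cultures. Include tryptophan-free medium with vehicle to isolate the drug's effect, and groEL_1 amplicons to check specificity.

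Evidence is sparse and no severity threshold is known, so verify the positive control each time. Without these additions, a negative applies only to medium withdrawal.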